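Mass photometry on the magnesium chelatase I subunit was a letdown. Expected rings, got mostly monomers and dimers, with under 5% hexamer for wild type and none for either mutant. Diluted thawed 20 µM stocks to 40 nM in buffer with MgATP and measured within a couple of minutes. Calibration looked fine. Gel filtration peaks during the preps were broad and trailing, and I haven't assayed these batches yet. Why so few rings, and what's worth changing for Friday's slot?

The likeliest cause is dilution. ChlI rings depend on both protein concentration and nucleotide, and 40 nM is far below the micromolar range where they're usually studied. Existing rings can dissociate within minutes, and if the stocks lacked MgATP, few may have formed at all. With wild type under 5%, you can't yet say that the mutants differ.

For Friday, I'd change these things:

- Assemble first, incubating 10 to 20 µM protein with 1 to 2 mM ATP and 10 mM MgCl₂ for ten minutes at room temperature.
- Dilute at the last moment, straight into the focused drop containing the same nucleotide and magnesium, and record immediately. Try 40, 75 and 100 nM, as crowding allows.
- Compare ATP with ADP and ATPγS or AMP-PNP, since turnover may shorten ring lifetime. Run a buffer blank for each and optimise on wild type.
- Measure one dilution immediately and after two and five minutes. A falling hexamer fraction is your quickest evidence for dissociation.
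- Bring a crosslinked backup. Treat a few micromolar assembled protein in HEPES with 0.05% glutaraldehyde for five minutes, then quench with Tris. Include a nucleotide-free control to reveal nonspecific linking.

The second possibility is that the batches are partly inactive. Broad, trailing peaks fit oligomers exchanging on the column, but could also reflect damaged protein. Before Friday, spin a thawed aliquot of each, recheck its concentration and measure ATPase at a few micromolar, ideally against a trusted batch. Normal wild-type activity favours dilution as the explanation. If it's weak, repurify with MgATP, glycerol and reductant throughout, and test it unfrozen.

Also check how the percentage was calculated. Mass photometry counts particles, so 5% hexamer among monomers and dimers represents roughly 15 to 25% of the subunits.

If active wild type still gives few rings, compare the three proteins by SEC-MALS or analytical ultracentrifugation at micromolar concentrations with nucleotide present.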